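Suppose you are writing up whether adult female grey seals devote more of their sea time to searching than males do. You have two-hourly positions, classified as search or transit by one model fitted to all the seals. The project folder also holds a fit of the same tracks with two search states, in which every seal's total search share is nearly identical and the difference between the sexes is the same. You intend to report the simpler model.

**When does a single search state mislead?**

It misleads when slow, winding movement counted as transit affects the conclusion. In pooled grey seal models, a second search state adds almost nothing to some animals' labelled search and about a quarter to others', which can distort group comparisons.

**Which fact settles this case?**

The fit with two search states already exists, and it leaves both the individual shares and the sex difference essentially unchanged.

**What should you report?**

Go ahead with the usual search and transit budget, describing search as putative foraging.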